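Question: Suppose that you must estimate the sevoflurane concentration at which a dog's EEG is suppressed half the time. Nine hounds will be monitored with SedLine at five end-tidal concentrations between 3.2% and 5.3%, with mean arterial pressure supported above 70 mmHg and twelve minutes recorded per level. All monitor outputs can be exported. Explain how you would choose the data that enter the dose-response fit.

Model answer: Hypotension is the obvious worry at these doses, since it can itself depress the EEG, but pressure is being supported. The less obvious problem is that the response consists of a signal going missing. As any signal approaches its noise floor, an automatic validity check may begin rejecting true observations. The gaps are then concentrated among the strongest responses, and adding subjects won't remove the bias.

Here the check is the artifact percentage, and the strongest responses are long flat stretches at the upper concentrations. Filtering on artifact could lower the top of the curve and shift the estimate upward, or suggest that 50% suppression is never reached.

I would therefore choose data by inspection. SedLine sometimes classes heavily suppressed EEG in dogs as artifact in the absence of movement, although noise is only a proposed explanation. Sparse evidence puts average artifact at peak suppression well above the awake level for sevoflurane, but below it for isoflurane and propofol, for reasons unknown. A low value is thus no assurance that suppression is slight, and one index cannot be converted into the other.

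I would export artifact, raw EEG, suppression ratio and muscle activity together, and record impedance at each level. Flagged stretches showing movement or poor contact would be excluded, while nearly flat ones with little muscle activity and acceptable impedance would be retained. At every concentration, I would verify the monitor's ratio against 100 × suppressed time / total time from the raw trace. After summarizing each dog at each level, I would report the time excluded and fit the curve twice, with and without exclusions, to show how far the estimate depends on them.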